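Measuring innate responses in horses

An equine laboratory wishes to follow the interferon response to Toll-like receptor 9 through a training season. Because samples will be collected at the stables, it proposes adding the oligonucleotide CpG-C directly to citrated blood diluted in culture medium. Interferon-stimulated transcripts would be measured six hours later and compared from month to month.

In healthy adult human blood in acid-citrate-dextrose, six hours of CpG-C induces mainly inflammatory genes, without the interferon signature it produces in isolated mononuclear cells. Laboratories disagree on this, and horses need their own check: similar behavior would leave nothing to track.

First test three doses in blood and matched mononuclear cells from three healthy horses, including medium alone and the small-molecule agonist R848 as controls. Look for IFIT1 and MX1 to double over medium. If CpG-C achieves this in blood, proceed. If R848 works in blood but CpG-C works only in isolated cells, try isolated cells first.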